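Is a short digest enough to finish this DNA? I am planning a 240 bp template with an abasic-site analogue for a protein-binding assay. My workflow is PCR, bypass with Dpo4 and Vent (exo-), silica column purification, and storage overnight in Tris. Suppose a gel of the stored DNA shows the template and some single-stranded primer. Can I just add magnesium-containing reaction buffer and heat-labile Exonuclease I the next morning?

Yes, digest it just as you propose. Going by bench experience, primer dimers can arise when Exonuclease I is added to a bypass reaction that still holds primers, polymerases and dNTPs. Your DNA goes through silica before storage, which removes both polymerases and the nucleotides, so nothing is left to extend the primers. Add your buffer and 0.5 µl of enzyme per 100 µl, and incubate for 4 min at 37 °C. Keep the tube on ice while the block heats, inactivate for 1 min at 80 °C, and do your usual final purification.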